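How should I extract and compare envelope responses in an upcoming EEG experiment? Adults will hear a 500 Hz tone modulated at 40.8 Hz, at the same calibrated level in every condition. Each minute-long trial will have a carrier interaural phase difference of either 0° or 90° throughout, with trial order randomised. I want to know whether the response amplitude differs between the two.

Unequal sound level would be the usual objection, but your calibration covers that.

Since you'll be reading one spectral bin under two binaural conditions, ask whether anything else could land in it. Signals with matching coordinates get mistaken for each other, as when an RNA that runs past its stop matches another's length and is assigned the wrong starting point. In similar EEG designs, switching interaural phase 6.8 times per second evokes a response whose sixth harmonic may swell the 40.8 Hz peak.

That requires a repeating switch. Your phase difference holds still for the whole trial, so there is no switching response to have harmonics.

Keep 40.8 Hz and use the ordinary analysis. Drop the onset, cut 5-second epochs containing 204 modulation cycles each, and reject artifacts. Average the complex spectra for each listener and condition, take the magnitude at 40.8 Hz, and compare conditions with a paired test.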